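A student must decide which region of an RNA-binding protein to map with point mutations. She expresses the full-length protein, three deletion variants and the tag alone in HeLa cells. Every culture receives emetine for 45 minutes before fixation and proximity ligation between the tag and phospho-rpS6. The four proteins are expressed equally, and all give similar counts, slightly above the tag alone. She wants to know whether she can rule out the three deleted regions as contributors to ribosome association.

**1. Why is the usual comparison of each deletion with full length unreliable here?**

It assumes that emetine preserved the association. Even an irreversible elongation block can let regulatory proteins leave, alongside eIF2α phosphorylation, which signals initiation arrest. If the full-length protein has mostly left, a defective variant will look much like it. An hour of cycloheximide at 200 µg/ml carries the same risk.

**2. How can she obtain a trustworthy reference?**

She should give full-length cultures vehicle, her emetine treatment, or 100 µg/ml cycloheximide for 15 minutes at 37 °C, then fix immediately. From dots per cell, retention equals (treated − tag alone)/(vehicle − tag alone). Parallel blots should cover her protein and the phosphorylated and total forms of eIF2α and rpS6. A usable treatment gives retention near one without raising eIF2α phosphorylation. Mild cycloheximide is the likeliest candidate, although its support comes from a single protein.

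**3. When can she choose a region?**

She can choose after repeating the panel under the accepted condition, or without any drug. A deletion that then lowers the corrected signal at comparable epitope levels deserves point mutations. Her present counts exclude nothing.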